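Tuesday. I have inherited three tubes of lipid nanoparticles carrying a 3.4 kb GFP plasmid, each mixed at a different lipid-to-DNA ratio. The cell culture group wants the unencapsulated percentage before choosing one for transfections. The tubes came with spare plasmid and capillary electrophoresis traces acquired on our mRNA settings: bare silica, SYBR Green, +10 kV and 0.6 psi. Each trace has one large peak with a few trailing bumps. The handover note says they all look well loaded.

Would I see free plasmid in these traces if it were there? Not separately. The dye apparently gets into intact particles, and with positive voltage and pressure they reach the detector together with naked DNA. That large peak could contain both, so I can neither call it full loading nor integrate it as free plasmid. Success with mRNA tells me nothing here.

What I need above all is **reversed polarity with electroosmotic flow suppressed**, which should put free plasmid well in front.

I'll take a 50 µm capillary, 40 cm long with the window at 30 cm, and replace the NaOH rinse with a minute of dynamic neutral coating. The buffer will be 25 mM Tris, pH 8.0, with SYBR Green at 1:10,000. Each intact sample gets 10% by volume of 1:100 dye and a 10-second injection at 1 psi. Then I'll run at −10 kV with 0.6 psi forward, exciting at 488 nm and reading at 520 nm. I'm looking for DNA near 2–3 minutes and particles near 4–7.5. If the gap is poor, I'll vary voltage relative to pressure.

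Next I have to establish what the first peak is. Added plasmid should enlarge it proportionally. Breaking the particles should also move signal there, so I'll try 10–50% propanol for ten minutes at room temperature, stain afterwards, and settle where release levels off.

I can't simply divide peak areas, since shielded DNA is dim and the free share would come out high. Intact and broken aliquots each need standards in a matching matrix. After dilution corrections, percent free is 100 times free concentration divided by total concentration.

This approach has little validation behind it, so I'll test spike recovery, linearity and the detection limit with our lipids. My report should also say that "free" may include lipid-bound DNA outside the particles.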